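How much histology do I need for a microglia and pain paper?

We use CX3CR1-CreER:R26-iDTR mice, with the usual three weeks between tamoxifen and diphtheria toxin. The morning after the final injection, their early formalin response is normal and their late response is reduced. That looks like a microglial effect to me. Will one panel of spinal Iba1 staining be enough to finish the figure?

You need three tissues, and a new cohort tested later. Those three weeks let blood monocytes and skin macrophages escape ablation, but resident macrophages of the dorsal root ganglia (DRG) stay susceptible. They can promote pain too, so a next-morning session may give microglia too much credit. The normal early phase doesn't settle it, because depleting macrophages with clodronate can give the same profile.

Run formalin three days after the final toxin injection. DRG macrophages repopulate faster and should be at control numbers by then, whereas spinal microglia stay largely absent through day 4.

From those same mice, count Iba1-positive cells in the dorsal horn and lumbar DRG, and F4/80-positive cells in paw skin. Divide each density by the control value. You want a low spinal ratio with the other two near one.

The timing has little replication, so first check tissue taken before toxin and on days 2, 3 and 4. In the paper, acknowledge that brain microglia are also lost and that replacement macrophages may not work normally.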